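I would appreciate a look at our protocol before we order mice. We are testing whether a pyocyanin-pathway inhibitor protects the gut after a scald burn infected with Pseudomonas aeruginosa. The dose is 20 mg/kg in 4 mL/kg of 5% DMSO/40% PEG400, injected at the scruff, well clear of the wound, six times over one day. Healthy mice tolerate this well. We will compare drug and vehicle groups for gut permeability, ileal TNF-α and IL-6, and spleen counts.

The 40% PEG400 stands out, because it exceeds the roughly 35% that stops P. aeruginosa growing. Your DMSO also slows growth, and both solvents are anti-inflammatory. Injecting at the scruff is no safeguard. Frequent doses can lower spleen counts, and you could lose about half the gut leakage and a third of the TNF-α before the drug does anything. Your vehicle group cannot give that treatment window back, so a useful inhibitor could look inactive.

1. Set the solvents aside and start from powder. Your target is 20 mg/kg divided by 4 mL/kg, or 5 mg/mL.
2. Prepare 10–20% w/v sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water, and stir or sonicate the powder into it. Check pH and tonicity, sterile-filter the clear solution, and assay its concentration and stability.
3. Should that fail, move to a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or to sesame, corn or cottonseed oil. None of these may go into a vein.
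4. Grow your challenge strain in medium alone, with each excipient and with the finished vehicle, holding nutrients constant. Look for delayed or slower growth as well as none.
5. Give burned, infected mice either vehicle or the same volume of saline on your six-injection schedule, and measure all four endpoints. This is the deciding check, because tolerability in healthy mice says nothing about masking. Proceed only if the differences are small compared with the protection you expect.
6. Include saline, vehicle and drug arms in the main experiment. If only DMSO or PEG will work, use the least cumulative amount possible and enlarge the groups for the narrower window.

These rough sizes rest on limited evidence from one model and apply to the two solvents combined. The alternatives have no guarantee of inactivity, so apply steps 4 and 5 to whichever you choose.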